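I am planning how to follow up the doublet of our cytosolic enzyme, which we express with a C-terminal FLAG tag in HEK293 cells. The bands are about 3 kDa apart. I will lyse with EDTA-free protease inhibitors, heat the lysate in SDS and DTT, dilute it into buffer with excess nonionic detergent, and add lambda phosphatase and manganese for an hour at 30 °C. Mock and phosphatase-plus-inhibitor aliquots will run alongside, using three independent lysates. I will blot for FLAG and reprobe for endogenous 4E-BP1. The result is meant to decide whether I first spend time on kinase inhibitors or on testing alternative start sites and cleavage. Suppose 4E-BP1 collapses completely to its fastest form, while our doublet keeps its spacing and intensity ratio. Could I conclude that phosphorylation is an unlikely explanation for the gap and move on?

An unchanged doublet is informative only if the phosphatase was active and could reach the sites. Your 4E-BP1 result would establish activity under exactly the conditions that matter, because it is in the same tube and on the same blot. If residual SDS, insufficient manganese or something in the lysate had disabled the enzyme, that multiply phosphorylated protein would not collapse completely. Retention of its slower forms in the mock and inhibitor lanes would tie the collapse to phosphatase activity.

Could 4E-BP1 be too easy a substrate? It is largely disordered, so in a native lysate it might be stripped while a phosphate on your folded enzyme stayed protected. But you are heating in SDS and DTT first, which unfolds the protein and removes binding partners. Some refolding after dilution is possible, though it would have to protect nearly every molecule for an hour to leave the ratio unchanged in three lysates. Lambda phosphatase also acts on phosphoserine, phosphothreonine and phosphotyrosine with little sequence preference, so a wholly resistant site would be unusual.

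The readout is adequate too. You already resolve the two bands, so conversion of the upper into the lower would be visible, and even substantial partial conversion would change their ratio. Omitting phosphatase inhibitors at lysis might lose some phosphates before heating, but those cannot explain a gap that is still present in the mock lane. Your enzyme could well carry phosphates that do not affect its mobility, which is why the conclusion applies only to the gap.

So yes, with that result you could call phosphorylation an unlikely explanation, with good confidence and certainly enough to order your next experiments. I would leave the kinase inhibitors aside and move on to alternative starts and cleavage. Since both bands retain the C-terminal FLAG, begin at the N terminus, looking for a second start codon or a processing site that would change the length by roughly 25 to 30 residues.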